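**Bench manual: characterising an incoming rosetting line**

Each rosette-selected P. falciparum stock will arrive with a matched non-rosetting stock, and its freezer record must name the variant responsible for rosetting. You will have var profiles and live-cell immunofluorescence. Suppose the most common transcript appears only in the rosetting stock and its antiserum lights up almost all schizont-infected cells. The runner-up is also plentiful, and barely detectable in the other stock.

1. Leave the record open. In one cultured line, a variant with just these credentials is not the adhesin, and the true one is faintly transcribed in non-rosetting parasites.
2. Assay both NTS-DBLα proteins on uninfected red cells, beside known binders and non-binders, since fluorescence on infected cells cannot demonstrate adhesion.
3. Titrate both antibodies against rosettes, with irrelevant and non-immune IgG, to separate what staining cannot.
4. Record whichever variant binds, most confidently if its antibody also disperses rosettes. Failed dispersal alone does not disqualify it, because some antibodies to binding domains don't block.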